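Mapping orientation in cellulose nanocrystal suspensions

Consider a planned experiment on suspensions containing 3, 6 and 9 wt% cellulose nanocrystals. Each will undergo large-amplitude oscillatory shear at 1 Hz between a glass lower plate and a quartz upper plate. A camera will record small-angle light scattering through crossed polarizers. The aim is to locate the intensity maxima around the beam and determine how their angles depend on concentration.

The work begins with the cell empty. Streaks near 90° and 270° to the flow ordinarily suggest flow-elongated domains, but the apparatus can produce them by itself, even through crossed polarizers. Including them exaggerates alignment or creates the appearance of it. Since they can appear and fade as the lower plate turns, a single blank is insufficient.

1. Fix the beam position, polarizers, exposure and gain at their measurement values.
2. Turn the lower plate through a full circle, recording closely spaced images and their plate angles. Turn the upper plate too, if possible. Every later choice depends on these blanks.
3. If streaks appear, try cleaning the optics or selecting a clear plate position. Repeat the blanks, then rerun one suspension and look for a change in its pattern.
4. Where an artifact persists, masking is one way forward. Read its angular limits from the blanks and exclude those sectors from every image being compared.
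5. Select one band of scattering vectors for all three concentrations. Within each azimuthal bin, divide the summed intensity of retained pixels by their number. Leave masked bins as gaps.
6. List the excluded angles with the results, since real scattering in them has also been discarded.
7. Repeat with fresh loadings to establish which peaks recur.

Concentrated nanocrystal suspensions under this kind of shear give a four-lobed pattern that survives masking. In more dilute suspensions, lobes can be impossible to separate from streaks and background. Such a profile does not establish that the lobes are missing.

If all blanks are clear, and a vorticity streak survives cleaning and reloading and responds consistently to deformation, keep it and investigate it as structure. Give lobe angles for each concentration at which every peak can be identified reproducibly, and enter the others as unresolved.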